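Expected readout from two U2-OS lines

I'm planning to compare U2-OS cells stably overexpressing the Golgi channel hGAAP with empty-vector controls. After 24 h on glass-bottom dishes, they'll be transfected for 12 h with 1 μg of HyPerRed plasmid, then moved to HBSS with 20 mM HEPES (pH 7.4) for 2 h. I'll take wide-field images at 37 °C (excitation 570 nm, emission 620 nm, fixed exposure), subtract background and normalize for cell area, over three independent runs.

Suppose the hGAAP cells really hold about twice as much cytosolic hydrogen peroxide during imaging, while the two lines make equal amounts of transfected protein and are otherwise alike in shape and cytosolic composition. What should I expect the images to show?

Let's start with the peroxide. Some escapes or is consumed by peroxidases, but our twofold difference is what remains during imaging. It oxidizes HyPerRed, which brightens, while cellular reductants reset the sensor. With equal expression and reducing capacity, we get more oxidized sensor in the hGAAP cells.

Could pH change that brightness? HyPerRed is pH-sensitive, and a few tenths of a unit could rival the peroxide response. But we have stipulated otherwise matching cytosols, and both lines sit in the same buffer, so we have no pH difference to confuse us.

Next we collect the light. The wavelengths suit the sensor, and matching shapes make area normalization fair. Saturation could hide the difference, but resting controls are unlikely to be nearly fully oxidized. Reduced sensor also fluoresces, and background subtraction leaves that baseline in our number. If full oxidation roughly doubles brightness, an illustrative shift from 20% to 35% oxidized takes us from 1.20 to 1.35.

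We should therefore expect modestly brighter red fluorescence per unit area in the hGAAP cells, reflecting their higher peroxide. The increase will be well short of twofold, at a rough estimate 10 to 20%, and clearer after quantification than by eye.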